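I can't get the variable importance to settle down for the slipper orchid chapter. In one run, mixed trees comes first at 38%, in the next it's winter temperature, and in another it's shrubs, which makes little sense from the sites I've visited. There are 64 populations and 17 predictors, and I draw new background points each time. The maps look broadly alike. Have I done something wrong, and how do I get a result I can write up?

You probably haven't done anything wrong. With 64 populations and 17 overlapping predictors, several variables can do the same job, so the maps agree while the credit moves around. Shrubs may simply be standing in for climate or woodland edge.

Start by running the model twice with the same background, data split and seed, then change only the background. If that reshuffles the ranking, the draw is contributing, but fixing a seed alone would just freeze one arbitrary answer. I would then do the following.

1. Cut to about five or six predictors, chosen from the orchid's biology. Keep one from each pair correlated above about 0.7, aim for variance inflation factors below 5, and merge the tree classes into total cover unless the distinction matters. Include limestone or soil pH if your species depends on it.

2. Use at least 10,000 background points from the region the orchid could reach, or every cell if there are fewer. Keep one presence per cell.

3. Simplify the fit. In Maxent, try linear and quadratic features with regularisation multipliers from 1 to 4, choosing by four or five spatial folds.

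4. Use permutation importance, ideally on withheld data. If your 38% is Maxent's percent contribution, it depends on the route the algorithm took and is particularly unreliable with correlated predictors.

5. Refit 50 to 100 times, resampling populations and background. Report each variable's median importance, its 95% range and how often it ranks first.

If the ranges still overlap widely, group the predictors into climate, vegetation and terrain, and compare the loss in performance when each group is dropped. Before interpreting shrubs, check a few high-shrub sites on aerial imagery, since coarse maps can label young or open woodland that way.

An unresolved ranking is still publishable. If the reruns bear it out, you could write, "Predicted suitability was consistent across replicates, but the contributions of winter temperature and vegetation could not be separated."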